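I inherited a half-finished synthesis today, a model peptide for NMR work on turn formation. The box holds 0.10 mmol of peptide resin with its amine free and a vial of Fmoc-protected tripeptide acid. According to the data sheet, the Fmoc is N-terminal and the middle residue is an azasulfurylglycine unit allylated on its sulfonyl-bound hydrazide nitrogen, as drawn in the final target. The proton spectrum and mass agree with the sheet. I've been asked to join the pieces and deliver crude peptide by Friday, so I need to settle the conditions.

My first question is whether this acid will survive activation. Azasulfuryl tripeptides can break up and hand only their first residue to the resin when the hydrazide nitrogen beside the sulfonyl has a hydrogen on it. With that kind of fragment, I would mask the nitrogen with Fmoc and use Alloc at the N-terminus.

Mine has allyl on that very nitrogen, and the spectra support it. Allylated fragments couple intact. Allyl can be hard to take off that position, but the target keeps it, so that costs me nothing. I also have no alkylation to do on resin, which means the N-terminal Fmoc can stay as it is.

I'll couple normally, then, using 0.125 mmol each of fragment, diisopropylcarbodiimide and HOBt in DMF for 18 hours at room temperature. Tomorrow I'll wash the resin and get the routine LC-MS on a few cleaved beads. If the mass fits, I'll cap with acetic anhydride, remove the terminal Fmoc with piperidine, and cleave the batch. Friday looks achievable.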